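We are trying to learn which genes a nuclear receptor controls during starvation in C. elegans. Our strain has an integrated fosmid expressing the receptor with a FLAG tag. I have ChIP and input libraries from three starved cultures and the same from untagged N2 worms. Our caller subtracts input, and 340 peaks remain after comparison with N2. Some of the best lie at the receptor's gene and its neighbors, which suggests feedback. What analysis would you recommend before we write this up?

Hold the feedback claim for now. Fosmid reads map to the receptor's native locus and its neighbors. If extra copies multiply ChIP and input by c, subtraction leaves c × (ChIP − input), so weak background can become significant. N2 lacks those copies, while all three tagged cultures share them.

1. Look up the fosmid's ends, or locate the raised plateau in tagged versus N2 input.
2. Count the peaks inside. Compare with 340 × L/G, where L is fosmid length and G is mappable genome size, and with equally long flanking windows.
3. Withhold all peaks inside, even the strongest, and learn the motif from the rest.
4. Readmit a peak only on separate evidence, such as a strong motif near a clear summit. A motif that often occurs in random, peak-sized windows of the interval counts for little.
5. Then assign genes, reporting the interval and each withheld or readmitted peak.

The copy-number explanation is likely but untested, and exclusion can lose real sites. If the interval's peak density and motif frequency were ordinary to begin with, flagging may suffice. Otherwise, feedback stays unresolved without independent support.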